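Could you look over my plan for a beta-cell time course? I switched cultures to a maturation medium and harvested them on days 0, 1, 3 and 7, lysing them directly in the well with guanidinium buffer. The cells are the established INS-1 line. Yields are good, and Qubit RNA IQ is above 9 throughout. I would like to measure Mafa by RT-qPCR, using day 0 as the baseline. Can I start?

The usual move is to proceed to cDNA, and here that is right. IQ can flatter badly degraded RNA, so RNase-rich material needs electrophoresis first. Neonatal pig islets, for example, are presumed degraded on days 0 and 1, with RNA integrity numbers around 2 to 3, probably because of acinar carryover. Your INS-1 cultures contain no acinar cells, so that source of RNase is absent at every harvest. Reverse-transcribe equal amounts, include your normal controls, normalize to stable reference genes and keep day 0. Report that quality was assessed by IQ only.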